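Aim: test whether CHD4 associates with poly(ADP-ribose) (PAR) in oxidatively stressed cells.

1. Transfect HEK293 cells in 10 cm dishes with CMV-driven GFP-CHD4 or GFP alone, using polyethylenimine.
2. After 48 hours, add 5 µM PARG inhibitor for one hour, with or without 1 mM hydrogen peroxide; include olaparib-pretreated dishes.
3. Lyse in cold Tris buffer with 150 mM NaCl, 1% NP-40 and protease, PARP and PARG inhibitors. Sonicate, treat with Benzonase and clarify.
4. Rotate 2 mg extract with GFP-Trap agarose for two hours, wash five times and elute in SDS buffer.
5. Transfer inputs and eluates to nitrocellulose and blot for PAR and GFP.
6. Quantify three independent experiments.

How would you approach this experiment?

A PAR signal in the eluate means that polymer stayed with the captured material through washing. It could be attached to CHD4, bound to it noncovalently, or carried by a partner such as automodified PARP1. A native pulldown cannot separate these, even if the smear starts near the size of GFP-CHD4. That would undermine a claim of direct binding or covalent modification, but all three count as the association you are testing.

I would next consider whether PAR could be made or lost in the tube. Sonication creates DNA breaks that activate PARP1, while PARG rapidly removes polymer, but your lysis buffer inhibits both enzymes. Chromatin could bridge CHD4 to unrelated PARylated proteins, and sonication with Benzonase reduces that risk while leaving PAR largely intact, assuming the usual magnesium is supplied for digestion. Some binding after lysis remains possible, as in any native pulldown.

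Peroxide with PARG inhibition will produce abundant polymer, some of which could stick to agarose or GFP. The identically treated GFP-only dishes show what that background looks like. Olaparib tests whether the signal depends on PARP activity, which also addresses antibody cross-reaction with a heavily loaded CHD4 band. The GFP blot reveals unequal capture, and the inputs show whether the stress worked. Free PAR is poorly retained in a standard western, so a negative result would mainly speak to protein-linked polymer.

I would run the experiment as written. I am fairly confident that a peroxide-enhanced, olaparib-sensitive signal above the GFP control would support association of CHD4 with PAR or PARylated complexes. The remaining risk lies in extending that result beyond overexpressed CHD4 with PARG inhibited, or reading it as evidence of direct contact.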